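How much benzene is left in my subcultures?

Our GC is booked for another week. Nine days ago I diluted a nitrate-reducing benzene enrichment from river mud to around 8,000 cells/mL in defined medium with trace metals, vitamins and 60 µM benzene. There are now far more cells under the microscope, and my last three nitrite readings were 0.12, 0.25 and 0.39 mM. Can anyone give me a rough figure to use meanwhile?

Your best working assumption is that nearly all 60 µM remains. The textbook ratio of 15 nitrite per benzene suggests 26 µM has gone, but diluted enrichments contain plenty of organisms that can reduce nitrate before the degraders get going. They seem to use the vitamins, although that is inferred from timing. Don't rule this out because your medium is defined or its additives look negligible.

Keep measuring nitrite, and measure nitrate too. Plot nitrite formed against nitrate consumed. Expect a slope near one initially, followed by a flattening when benzene degradation starts. There is no universal nitrite threshold for this, and the later yield is too low for the textbook ratio to work then either.

Start controls today, leaving out benzene in one set, vitamins in another and cells in a third. If the benzene-free set makes similar nitrite, other donors explain your readings. When the GC is free, test every bottle to confirm the onset, because one may finish while its neighbour has yet to begin.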